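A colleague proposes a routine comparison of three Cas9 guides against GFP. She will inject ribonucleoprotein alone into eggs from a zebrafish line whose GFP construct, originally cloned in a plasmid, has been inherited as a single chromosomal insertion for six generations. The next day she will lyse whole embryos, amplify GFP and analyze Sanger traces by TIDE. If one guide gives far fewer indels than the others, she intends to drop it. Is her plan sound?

The plan is sound. Low editing in whole zebrafish lysate misleads when the target is a plasmid injected into the embryos being assayed. Practical experience with that assay is the reason people purify nuclei for it. The suspected culprit is unedited plasmid that stays out of the nuclei but still enters the PCR.

Her GFP sequence, however, has been passed down on a chromosome for six generations, and her needle contains no DNA. The copies she amplifies are nuclear, just like those of any native gene. There is no free target plasmid in the cytoplasm, in the yolk or on the embryo surface. The construct's origin in a plasmid has no bearing on the measurement.

She should therefore treat this as an ordinary genomic guide test. She can inject 1.5 fmol of each ribonucleoprotein, pool the embryos at 24 hours, and make crude proteinase K lysates for PCR and TIDE. A much lower indel frequency then indicates a less effective guide at this site, and she should drop that guide as planned.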